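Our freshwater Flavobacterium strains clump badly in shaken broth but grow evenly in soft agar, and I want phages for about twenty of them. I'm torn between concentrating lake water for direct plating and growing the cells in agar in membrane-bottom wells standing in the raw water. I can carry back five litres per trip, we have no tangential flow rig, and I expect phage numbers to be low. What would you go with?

I'd concentrate the water and plate it in soft agar. With scarce phages, what matters most is how much water each host encounters. Agar in a membrane-bottom well catches only what diffuses in, whereas a concentrate can put the equivalent of 100 mL or more on one lawn.

Iron flocculation needs only a vacuum filter. Prefilter the five litres through glass fibre and then 0.45 µm, add ferric chloride to 1 mg of iron per litre, mix and leave for an hour. Collect the floc on 0.8 µm polycarbonate, changing membranes as they slow, and dissolve it in about 10 mL of fresh oxalate, EDTA and magnesium buffer near pH 6. Oxalate tends to preserve infectivity better than ascorbate. Exchange promptly into SM buffer in a 100 kDa centrifugal filter, finishing at about 5 mL.

Recovery varies with the phage and water chemistry, so first try a litre spiked with a known phage. If recovery is poor, use 10% PEG 8000 with 0.5 M salt overnight in the cold, provided you can spin that volume.

Plate 100 to 200 µL per strain in 0.3 to 0.4% top agar, using a dilute medium such as Cytophaga or Shieh with calcium and magnesium. Cool the agar to about 40 °C, or use low-melting agarose nearer 30 °C for heat-sensitive strains. Incubate at their usual temperature and check daily for five days, since gliding cells can cover plaques. Before discarding blank plates, soak the top agar in buffer, filter and spot onto fresh lawns. That gives you an enrichment step without broth.

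For strains that stay negative, add concentrated medium and host to 200 mL of filtered lake water and incubate it in a shallow, unshaken layer for several days. Some clumping won't prevent amplification. I'd keep the membrane wells for richer material that won't filter, such as sediment or biofilm scrapings. If you use them, seal every well with adhesive PCR film and check that your strains grow under it. With a loose lid, soft agar can lose water and yield no phage, even while standing in the sample.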